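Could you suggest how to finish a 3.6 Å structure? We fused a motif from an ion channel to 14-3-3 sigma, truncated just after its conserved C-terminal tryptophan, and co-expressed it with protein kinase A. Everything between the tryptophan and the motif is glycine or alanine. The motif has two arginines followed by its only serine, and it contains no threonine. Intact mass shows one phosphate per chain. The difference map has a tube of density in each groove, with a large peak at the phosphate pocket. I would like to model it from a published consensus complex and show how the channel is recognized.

Your plan is appropriate, so go ahead with the published complex as your template.

With fusions like yours, I would normally look for a serine in the linker shortly before the motif's arginines. Protein kinase A can apparently phosphorylate such a residue, and 14-3-3 may bind it in reverse, which is hard to recognize in a blurred map. But your linker consists of glycine and alanine, and the whole tail contains just one serine and no threonine. The tail therefore offers only the intended site, and there is no need to build competing linker models.

Superpose the template on each subunit, transfer its peptide, and substitute your channel's residues. Place the phosphoserine at the large peak and keep the usual chain direction. Refine with restraints suited to 3.6 Å, then inspect an omit map and remove any atoms that lack support. Leave the linker unmodeled wherever it is disordered.

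You can report canonical binding of the channel motif, although individual side-chain contacts should be described cautiously at this resolution.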